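A cytometrist naturally assumes that staining which vanishes when an antibody is omitted reflects that antibody's target. In cultured blood progenitors, however, antibodies to the marker CD303 also stain cells that barely express it, probably through antibody-catching receptors. Leaving out any reagent removes its unintended actions along with its intended one.

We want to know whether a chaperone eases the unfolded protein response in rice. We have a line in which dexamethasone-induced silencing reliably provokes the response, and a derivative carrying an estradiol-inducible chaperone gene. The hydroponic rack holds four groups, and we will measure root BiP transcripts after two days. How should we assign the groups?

The chaperone is switched on by a reagent, so simply omitting that reagent would confuse its two kinds of action. Estradiol matches the antibody, induction the true staining, and any direct effect on BiP the stray binding. Direct suppression would pass for protection. Stray antibody binding can be blocked, but here there is no known route to block, so the effect must be measured.

In Arabidopsis stressed by the metabolite MEcPP, estradiol can lower this response's markers without an estradiol-responsive construct, leaving silencing and MEcPP unaltered. Rice may differ, and the parent given both inducers should reveal whether it does. Postpone unstressed baselines. Treat both lines with dexamethasone, each with estradiol or vehicle, and subtract the parent's log2 change from the derivative's.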